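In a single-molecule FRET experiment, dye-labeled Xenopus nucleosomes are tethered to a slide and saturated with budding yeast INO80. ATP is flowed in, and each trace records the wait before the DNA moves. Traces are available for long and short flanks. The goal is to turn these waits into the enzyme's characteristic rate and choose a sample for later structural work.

Suppose one step dominates, so the mean wait is 1/k. Write k ≈ c × f(flank) × h(histones), with c a constant. Dividing long-flank by short-flank rates cancels h, so normal length sensing cannot validate the histones.

To expose h, hold DNA and conditions fixed and calculate k(yeast)/k(Xenopus). Expect roughly 45-fold for overall sliding, but check whether your waits report that same step. Frog histones also mask the nucleotide-induced conformational change. Therefore, measure rates and structures using yeast H2A, H2B and H3. Xenopus H4 barely alters h and may remain.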